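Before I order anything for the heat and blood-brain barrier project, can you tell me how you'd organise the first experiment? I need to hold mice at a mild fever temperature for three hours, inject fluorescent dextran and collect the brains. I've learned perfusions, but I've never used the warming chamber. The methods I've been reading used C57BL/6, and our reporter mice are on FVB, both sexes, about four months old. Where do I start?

Start with a small temperature pilot in your own FVB mice, without dextran. Heating varies with strain, sex and weight, and some strains need a chamber about 5°C cooler than C57BL/6 to hold the same body temperature. FVB may not be one of them, but work upward from a low setting to find out. Agree the stopping rules with your vet and check that your approval covers the heating.

- Run the chamber empty for three hours with an independent thermometer and hygrometer at mouse height. Start at about 33.5°C, with good ventilation and roughly 30 to 40% humidity.
- Use two or three mice per sex, ideally with temperature transponders implanted a week or more earlier and checked against a rectal probe. Repeated probing alone works, but the handling raises temperature.
- Warm one or two at a time, aiming for a core temperature of 39 to 39.5°C. Read every five minutes until stable, then every fifteen. Raise the setting by 0.5 to 1°C only when they level off below target, and lower it if either nears 40°C. Start the three hours when they reach target.
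- Provide water or gel and weigh them before and after. Remove and cool any mouse that reaches 40.5°C or becomes unsteady, unresponsive or laboured in its breathing.

Once you can hold the temperature, compare heated mice with identically handled shams at the same time of day. Three per sex per group will estimate variability for the main study. Add a positive control, such as a cortical cold injury, because mild fever may cause little leakage.

I'd order lysine-fixable 3 kDa dextran in a colour distinct from your reporter, since 70 kDa could miss a subtle leak. Give about 100 µl at 10 mg/ml intravenously as heating ends, allow 15 minutes, take plasma under terminal anaesthesia and perfuse with PBS. Immersion-fix one hemisphere for imaging and homogenise the other for fluorescence normalised to plasma. Include an uninjected mouse for background.

Practise the injection first. Warm tails are much easier to inject, which can bias dosing between groups, so warm the shams' tails locally or inject everyone retro-orbitally under brief isoflurane.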